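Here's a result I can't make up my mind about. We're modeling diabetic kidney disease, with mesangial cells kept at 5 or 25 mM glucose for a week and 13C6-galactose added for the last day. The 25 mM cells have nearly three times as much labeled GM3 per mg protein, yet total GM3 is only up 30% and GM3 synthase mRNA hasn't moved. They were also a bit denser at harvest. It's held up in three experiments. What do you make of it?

My bet is a real increase in GM3 synthesis, largely offset by faster breakdown or shedding. Three times the label in a pool 30% larger means the labeled fraction rose about 2.3-fold. Flat mRNA fits, because greater ceramide, glucosylceramide or sugar nucleotide supply can raise flux without more synthase. Fibroblasts can also incorporate much more galactose label in high glucose than in low, probably for that reason, so this may not be specific to diabetic injury.

The main alternative is unequal precursor labeling. High glucose may dilute the tracer less than you'd expect, since galactose enters by its own pathway, and a week of it could change galactose uptake or handling. Density comes next, since it affects ganglioside metabolism, though a small difference probably wouldn't explain this much. Osmolarity is the other thing to exclude.

The quickest discriminator is UDP-hexose enrichment in both conditions. If it's about twice as high at 25 mM, tracer handling explains most of the effect. If it's equal or lower, the synthesis increase stands. Check HexCer and LacCer in your existing extracts too, as a rise confined to GM3 would argue against a precursor artifact.

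Next time, sample at 2, 4, 8 and 24 hours and correct the initial slopes for that enrichment. Seed for equal harvest density, include 5 mM glucose plus 20 mM mannitol, and feed daily so the controls don't run out of glucose. Swap some dishes between 5 and 25 mM just for labeling, to separate immediate glucose supply from the week's adaptation. Then chase with unlabeled galactose for 72 hours, measuring labeled GM3 per dish in cells and medium to separate cellular turnover from shedding.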